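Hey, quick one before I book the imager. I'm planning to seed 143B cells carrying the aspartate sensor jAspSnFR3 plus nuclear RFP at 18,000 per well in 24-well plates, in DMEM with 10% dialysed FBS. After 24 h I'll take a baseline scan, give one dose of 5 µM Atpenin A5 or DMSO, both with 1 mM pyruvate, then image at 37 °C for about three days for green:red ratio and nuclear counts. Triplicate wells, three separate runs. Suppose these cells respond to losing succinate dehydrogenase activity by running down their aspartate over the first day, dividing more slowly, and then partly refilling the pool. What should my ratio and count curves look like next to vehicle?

The number I'd check first is 18,000 per well, because 143B cells grow fast. At roughly one doubling every 18 to 24 hours, you'd have about 40,000 at dosing and 300,000 to 700,000 three days later, so vehicle wells may be confluent on the last day. That could flatten their counts and shift their ratio late on, but the dip and early recovery should come before then, and the treated wells will stay sparser. Your density is fine, provided you take growth rates from the subconfluent stretch.

With each well normalised to its baseline, the vehicle green:red ratio should stay fairly level, perhaps with a small shift after the medium change. The Atpenin ratio should fall below it over the first day, reach a trough, then climb over days two and three while remaining short of the uncrowded vehicle level. The sensor response is saturable, so the percentage drop in ratio won't equal the percentage drop in aspartate.

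Counts should overlap at first, then separate as aspartate becomes limiting. On a log axis, vehicle will give a nearly straight line until it crowds, while Atpenin will bend to a shallower slope and finish well below it. That slope may steepen as the pool refills, but it needn't, since aspartate can also recover because the cells are consuming less of it.

Go ahead and book it. Scans every two to three hours will resolve the trough.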